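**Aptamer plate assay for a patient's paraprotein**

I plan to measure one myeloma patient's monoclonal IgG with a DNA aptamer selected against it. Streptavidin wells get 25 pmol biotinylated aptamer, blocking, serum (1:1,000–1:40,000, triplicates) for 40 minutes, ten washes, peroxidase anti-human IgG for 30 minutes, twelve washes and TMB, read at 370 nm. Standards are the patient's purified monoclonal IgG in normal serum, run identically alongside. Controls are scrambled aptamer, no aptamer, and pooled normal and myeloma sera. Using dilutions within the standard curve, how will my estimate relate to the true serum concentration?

I start with what twenty-two washes do to the captured material. They remove loosely held serum proteins, so the assay could look more specific than the aptamer would be at equilibrium in serum. That would matter if I were claiming specificity in solution, but I only need the finished assay to be selective, and washing is part of how it achieves that. The washes and the conjugate incubation will also let some paraprotein dissociate. However, the standards contain the same antibody and get the same treatment, so they should lose the same fraction. A fast off-rate would cost me sensitivity and show up as a weak curve, without systematically shifting the estimate.

Next I wonder about normal IgG, since my conjugate detects any human IgG left in the well. To distort the result, it would have to contribute an appreciable share of the signal and differ between sample and standards. At these dilutions, with standards made in serum, that seems unlikely except near the detection limit. The pooled sera, scrambled aptamer and empty wells will show me where that floor lies.

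Finally, I consider saturation. An illustrative 30 g/L paraprotein diluted 1:1,000 supplies roughly 20 pmol in 100 μL, which could fill the available aptamer or exhaust the colour range. But I am using only dilutions within the standard curve, and washing before adding the conjugate prevents the usual hook effect. Reading at 370 nm is appropriate for unstopped blue TMB, provided development times match.

I expect my dilution-corrected estimate to match the true serum concentration within ordinary immunoassay error, roughly 10–20%, with no built-in bias in either direction. Its absolute accuracy will rest on the concentration and purity assigned to my standard, and agreement between successive in-range dilutions will confirm that sample and standard behave alike.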